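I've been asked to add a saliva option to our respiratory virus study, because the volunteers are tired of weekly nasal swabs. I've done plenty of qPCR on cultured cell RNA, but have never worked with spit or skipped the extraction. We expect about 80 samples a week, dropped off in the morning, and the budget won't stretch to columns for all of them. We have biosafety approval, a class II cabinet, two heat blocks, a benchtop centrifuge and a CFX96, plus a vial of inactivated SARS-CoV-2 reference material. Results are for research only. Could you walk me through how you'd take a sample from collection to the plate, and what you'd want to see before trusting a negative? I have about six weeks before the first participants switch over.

I'd use heat treatment followed directly by one-step probe RT-qPCR, saving columns for validation and problem samples. Six weeks is enough.

- Collect about 1 mL of passive drool in a plain screw-cap tube, with no food, drink or toothbrushing for 30 minutes beforehand. Avoid guanidine collection kits, which inhibit PCR. Refrigerate and process that day.
- In the cabinet, aliquot 200 µL into a screw-cap microtube and freeze a backup at -80 °C. Heat at 95 °C for 30 minutes, provided your approval covers that inactivation method, and cool before opening.
- Mix 1:1 with 2× TBE containing 1% Tween 20. Vortex, then stand the tube upright for at least five minutes, or spin for 2 minutes at about 2,000 × g. Sample from the top without remixing, since stirred-up debris can inhibit the reaction and cause false negatives.
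- Add 5 µL to 15 µL of inhibitor-tolerant mix, with N1 on FAM and RNase P on HEX or Cy5. Follow the mix's cycling conditions, including the RT step, and read all channels. Run duplicates initially.

To trust a negative, I'd want a clean collection blank and water well, a weak positive processed alongside and detected at its usual Cq, and RNase P in your established range, typically below 35. RNase P also detects DNA, so it doesn't prove that RT worked, and even settled samples can lose the viral signal while it looks normal. An RNA control such as MS2, added after heating and read in a third channel, checks RT and inhibition more directly. If it's over two or three cycles late, or you suspect infection despite a negative, extract the backup or swab. Diluting 1:4 sometimes clears inhibition but can lose weak positives.

Spend two weeks spiking your reference material, at about a million copies/mL, into a few dozen individual donors' saliva before heating, comparing with buffer and columns. Settling and spinning don't help in every lab, so check both against freshly mixed aliquots. Use the next two weeks to find the lowest concentration detected in 19 of 20 replicates, probably a few thousand copies/mL or more, and to test your longest drop-off delay. Finish with paired swabs and saliva, adding stored positives if infections are scarce.

If viscosity is troublesome, the published SalivaDirect protocol, using proteinase K and brief heating, is a good alternative. Validate any other viruses separately, as SARS-CoV-2 performance may not carry over.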